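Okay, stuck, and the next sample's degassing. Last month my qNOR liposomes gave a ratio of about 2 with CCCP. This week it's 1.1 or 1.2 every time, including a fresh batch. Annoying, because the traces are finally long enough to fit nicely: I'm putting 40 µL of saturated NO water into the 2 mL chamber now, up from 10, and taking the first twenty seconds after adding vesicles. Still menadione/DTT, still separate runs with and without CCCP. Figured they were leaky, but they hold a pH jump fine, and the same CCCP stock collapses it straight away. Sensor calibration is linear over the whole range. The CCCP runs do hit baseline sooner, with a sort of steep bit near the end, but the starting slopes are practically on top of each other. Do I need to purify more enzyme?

No, your enzyme is probably fine. This looks like substrate inhibition by NO. Going from 10 to 40 µL raised the starting concentration from about 10 to nearly 40 µM. If NO inhibition limits turnover there, removing the membrane potential makes little difference. The steep bit near the end is the enzyme escaping inhibition as NO falls, which is when CCCP starts to matter.

For the sample that's degassing, go back to 10 µL and run it with and without CCCP. If the traces are too short, use a half or a quarter as many vesicles, which also keeps the sensor's response time from capping the fast rate. Record a short stretch before adding them so you can subtract background NO loss with menadione/DTT.

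You can also check this with the traces you already have. Plot rate against remaining NO and compare the runs over the same concentration window, say 8 down to 3 µM. If the ratio climbs towards 2, you have your explanation and can probably keep this week's data.

If it stays near 1.1 at low NO, make fresh menadione and DTT, since slow electron supply can also hide coupling.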